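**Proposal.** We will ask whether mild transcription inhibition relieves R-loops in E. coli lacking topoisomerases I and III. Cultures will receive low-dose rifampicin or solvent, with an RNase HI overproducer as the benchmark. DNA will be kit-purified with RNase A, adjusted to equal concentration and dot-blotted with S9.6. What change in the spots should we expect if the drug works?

**Review.** Slower growth could reduce DNA yield, but equalising the concentrations covers that.

My concern is that a pooled response stands in for one of its sources. The others inflate it, and may be what a treatment changes. A treatment applied to potted grass, for instance, can shift the soil's total of plant-pathogenic fungi through a single fungus that probably attacks moss instead.

Here the bystander is double-stranded RNA, which can persist through RNase A and is recognised by S9.6. Expect paler spots if the drug works, but possibly also if it merely reduces this RNA. You could claim relief that never occurred.

Matching the benchmark would not help, since the RNA signal can be strong in this mutant and weaker with extra RNase HI. Please digest paired 300 ng aliquots of every sample with 2 units of RNase III for three hours at 37°C, including RNase H in one. Repurify them and blot them together. The prediction to state is that rifampicin shrinks the difference between those paired spots.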